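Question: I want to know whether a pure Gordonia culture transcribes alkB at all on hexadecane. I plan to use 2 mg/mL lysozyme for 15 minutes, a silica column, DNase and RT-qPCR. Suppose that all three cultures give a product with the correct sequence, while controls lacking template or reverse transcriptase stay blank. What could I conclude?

Best answer: Most people would ask about genomic DNA, but blank reactions without reverse transcriptase would dispose of that.

I also notice a digestion of the strength used for easier bacteria. When an input is too weak for a resistant target, something that is present can be scored as missing. Your Gordonia may indeed release little or no RNA, whereas 40 mg/mL lysozyme for an hour at 37 °C before the column lyses it dependably.

However, that misleads you only if you interpret an absence or an amount. You are supposing a positive answer to a yes-or-no question, and unopened cells cannot create a transcript. With that result, conclude that alkB is transcribed on hexadecane, and report it without repeating the extraction.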